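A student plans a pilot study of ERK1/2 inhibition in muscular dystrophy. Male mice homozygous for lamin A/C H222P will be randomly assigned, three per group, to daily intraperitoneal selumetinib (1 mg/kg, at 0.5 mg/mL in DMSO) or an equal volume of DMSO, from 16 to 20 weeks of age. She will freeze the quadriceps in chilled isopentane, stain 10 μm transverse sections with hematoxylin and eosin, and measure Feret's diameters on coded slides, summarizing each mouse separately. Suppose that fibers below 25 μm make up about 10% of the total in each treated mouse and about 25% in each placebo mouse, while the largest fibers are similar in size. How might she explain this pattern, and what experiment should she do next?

Let's sketch the two distributions. Their upper ends match, but the small-fiber tail shrinks from 25% to 10% with treatment. General hypertrophy should move the upper end too, so we are looking for something that prevents or reverses the accumulation of small fibers.

Could DMSO have produced that tail? We are injecting 2 mL/kg, roughly 50 μL per mouse, and daily neat DMSO can irritate the peritoneum and affect feeding. But both groups receive the same amount. To create this gap, it would need a large effect on a distant muscle that selumetinib selectively reversed, which is much less likely than an effect on the existing dystrophy.

We should also consider section angle, because oblique cuts inflate diameters. However, they would need to occur consistently in the treated mice and would enlarge the biggest profiles too, which we don't see.

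Our best explanation is therefore that selumetinib, by inhibiting MEK1/2 and lowering ERK1/2 activity, lessens the muscle disease. Small fibers may be atrophic or newly regenerating, so the drug could be reducing atrophy or the damage that prompts regeneration. Diameter alone cannot separate these, or exclude suppressed regeneration.

Next, we would repeat the treatment in a larger cohort, adding wild-type mice and a 16-week baseline to distinguish prevention from reversal. We would measure quadriceps phospho-ERK relative to total ERK, embryonic myosin, central nuclei, fibrosis, serum creatine kinase and muscle force. Lower phospho-ERK with less damage and greater strength would show that the size shift reflects a real benefit.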